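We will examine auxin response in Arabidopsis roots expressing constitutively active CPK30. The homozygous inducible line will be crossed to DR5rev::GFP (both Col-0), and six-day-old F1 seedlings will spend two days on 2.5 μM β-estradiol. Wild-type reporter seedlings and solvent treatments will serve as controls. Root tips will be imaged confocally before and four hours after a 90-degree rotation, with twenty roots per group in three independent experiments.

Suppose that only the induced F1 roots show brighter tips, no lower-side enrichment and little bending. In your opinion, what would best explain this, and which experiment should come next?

I start from what bending requires: the columella senses gravity, PIN3 and PIN7 redirect auxin downwards, and PIN2 and AUX1 carry it back along the lower flank. A bright tip without lower-side enrichment suggests that auxin arrives and is perceived, but is not carried away properly. The F1 plants have only one copy of each transgene, but a phenotype confined to induced F1 roots shows that the dose is sufficient, and the controls account for oestradiol itself.

I do wonder whether two days of kinase activity could simply stall growth or damage the columella. A root that barely elongates cannot bend, and one without statoliths senses gravity poorly. Slow growth alone, though, would not readily explain both the brighter tip and the missing gradient. Measuring elongation over the four hours and staining starch with Lugol's solution would show whether either contributes.

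I also consider that DR5 reports transcriptional response, so increased auxin synthesis or sensitivity could brighten the tip and obscure a gradient. That would have to push both flanks close to their maximum response, which should produce broad fluorescence along the lateral root cap and epidermis. Brightness concentrated at the tip fits retention better. Four hours is ordinarily enough for GFP asymmetry to appear, and the controls confirm that here.

My best explanation is that active CPK30 impairs polar auxin transport, probably by changing PIN abundance or trafficking, so that auxin accumulates at the tip and fails to redistribute. I would next immunolocalise PIN1 and PIN2 in induced and control roots under the same conditions, quantifying membrane signal and polarity, and examine PIN3 relocation after rotation. I would expect reduced or misplaced PIN at the plasma membrane. A radiolabelled IAA transport assay could then confirm reduced flow, and a BFA treatment and washout could test whether trafficking is responsible.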